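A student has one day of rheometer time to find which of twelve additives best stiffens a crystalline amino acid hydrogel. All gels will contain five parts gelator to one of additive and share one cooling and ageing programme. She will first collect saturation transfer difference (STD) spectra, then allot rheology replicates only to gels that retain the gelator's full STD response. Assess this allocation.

Model answer: Thermal history often confounds gel comparisons, but the shared programme deals with it. The weak point is using a binding signal to judge the integrity of a structure that can grow. With no set number of sites, such a structure may take in a second component and become more substantial even as the signal weakens.

An additive that co-assembles with these fibres can lower gelator STD, probably by slowing exchange, even if it is bulky and shows STD itself. Her filter could thus discard the best stiffener, or reject all twelve.

Since reduced gelator STD occurs with raised, unchanged and lowered moduli, replicates should be allotted by where the components reside. She should measure dissolved gelator at plateau, using fully relaxed proton spectra and a coaxial standard, and examine wet gels by carbon-13 cross-polarisation magic angle spinning (CP/MAS) for rigid additive. Priority goes to gels with additive STD, broad additive CP/MAS peaks and more solid gelator than a concentration-matched control. Incorporation does not guarantee stiffening, so the day should be spent replicating those gels and the control, regarding gains of about 10% as possible noise.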